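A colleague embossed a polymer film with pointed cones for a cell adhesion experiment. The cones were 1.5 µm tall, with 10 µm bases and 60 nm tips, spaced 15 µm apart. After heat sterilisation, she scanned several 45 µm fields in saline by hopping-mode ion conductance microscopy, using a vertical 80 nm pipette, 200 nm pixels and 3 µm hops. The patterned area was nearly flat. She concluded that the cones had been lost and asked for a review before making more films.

Her reading is sound. A flat vertical scan can conceal intact structures when their walls lie within a few degrees of the pipette axis and their tips are no wider than the aperture and well below the pixel spacing. Such walls obstruct so little current that the setpoint is reached only near the substrate. Tilting the approach is useful in that case.

The deciding fact here is the 10 µm base. The wall angle from vertical is arctan[(base width − tip width)/(2H)], where H is height. This gives arctan[(10 − 0.06)/3], about 73°, so the flanks rise only 17° from the film. They face the aperture almost as directly as the floor does, and each cone spans 50 pixels. Even if no pixel landed on the apex, the recorded peak would fall short by only a few tens of nanometres. An intact cone would be obvious.

She can finish the analysis with the vertical data in the ordinary way.

1. She should confirm from the stage positions that the fields lie within the embossed area. Each is wide enough to include about nine cones.
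2. She should check that the baseline current was stable and the height calibration is current. Her 3 µm hops already clear the original relief.
3. She should level each image by subtracting a single plane, since aggressive line flattening can remove broad features.
4. She should measure any remaining mounds against the surrounding film. If none rises above the background roughness, she should report that roughness as an approximate upper limit on their height.

She can then report that the film no longer carries its intended relief. To learn whether heating was responsible, she can scan the next film before and after sterilisation with the same vertical settings.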